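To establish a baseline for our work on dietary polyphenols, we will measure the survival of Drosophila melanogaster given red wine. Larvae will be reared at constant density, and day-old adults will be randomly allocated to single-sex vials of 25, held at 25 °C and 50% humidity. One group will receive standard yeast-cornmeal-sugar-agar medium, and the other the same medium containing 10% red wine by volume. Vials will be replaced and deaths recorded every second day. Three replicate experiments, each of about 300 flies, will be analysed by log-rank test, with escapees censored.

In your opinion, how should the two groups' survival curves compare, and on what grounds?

I would expect the curves to lie close together, with at most a modest advantage for wine. The medium will contain roughly 1.3% ethanol, which flies readily metabolise, and only a small polyphenol dose, with resveratrol at around a micromolar.

Could wine extend life simply by putting flies off their food? That would require a substantial, sustained fall in intake, since dietary restriction typically involves cutting yeast by half or more. Flies naturally feed on fermenting fruit, this much ethanol is palatable, and the tannins are diluted tenfold, so such aversion is unlikely. The design should give a fair baseline, with the sexes analysed separately and the log-rank test stratified by experiment.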